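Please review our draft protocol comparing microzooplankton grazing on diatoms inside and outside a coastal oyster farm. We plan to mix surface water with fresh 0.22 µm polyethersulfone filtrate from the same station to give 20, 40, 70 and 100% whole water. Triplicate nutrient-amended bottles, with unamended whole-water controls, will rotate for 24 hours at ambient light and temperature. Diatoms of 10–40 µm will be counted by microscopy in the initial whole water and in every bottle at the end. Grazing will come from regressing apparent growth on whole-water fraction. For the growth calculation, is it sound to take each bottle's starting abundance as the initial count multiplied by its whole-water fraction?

Let the initial whole-water abundance be N and the whole-water fraction be x. A bottle starts with xN diatoms per unit volume, plus (1 − x) times the abundance in the filtrate. The proposed calculation therefore holds if the filtrate contributes no countable diatoms and the whole water is delivered representatively.

The smallest cells counted are 10 µm, about 45 times the nominal pore size. Even narrow pennate diatoms are far too wide to cross an intact 0.22 µm membrane, and fresh filtrate has no time to develop a population. Some small bacteria and viruses will pass, but they are not being counted. The filtrate term is effectively zero.

Filtration can also release dissolved compounds from damaged cells, which may alter growth in the more dilute bottles. That would affect the interpretation of the subsequent rates, but it cannot change the number of diatoms initially added. Settling in the source container could change that number, although the ordinary gentle mixing used when filling bottles deals with it. Volumetric error should be small beside microscopy counting error, which is about 5% for 400 independent cells and larger for chains.

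The remaining concern is that every bottle depends on the same initial count. For a one-day incubation, apparent growth is ln(final abundance) − ln(x) − ln(N). Any error in N shifts all the points for that station by the same amount. A 10% overestimate, for example, lowers the intercept by about 0.1 per day but leaves the slope, and hence the grazing estimate, unchanged. Separate initial counts would add independent noise to each point, most severely in the sparse 20% treatment.

Taking each starting abundance as the initial count multiplied by the whole-water fraction is sound. It carries negligible risk of biasing the grazing comparison, and the calculation can go ahead as drafted.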